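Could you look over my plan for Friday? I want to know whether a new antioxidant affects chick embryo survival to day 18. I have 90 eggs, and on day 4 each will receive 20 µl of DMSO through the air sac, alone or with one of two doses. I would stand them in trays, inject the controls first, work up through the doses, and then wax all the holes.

Change the order of work so that each egg is finished before you touch another. Experience with these injections is that more embryos die when eggs remain upright afterwards, even for a few minutes. Your controls would stand longest, and their losses could hide toxicity or make the antioxidant seem protective.

Have the wax melted beforehand. Inject one egg, seal it and immediately put it on its side. Survival is usually good with this routine. Use it for all 90 eggs, and incubate them horizontally, with turning, both before and after Friday.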